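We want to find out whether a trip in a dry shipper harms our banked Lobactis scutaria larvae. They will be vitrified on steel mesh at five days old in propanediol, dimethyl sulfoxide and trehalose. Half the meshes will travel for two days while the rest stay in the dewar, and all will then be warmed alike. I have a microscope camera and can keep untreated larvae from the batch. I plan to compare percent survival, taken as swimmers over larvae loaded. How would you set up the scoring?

Measure size as well as number. After this treatment, normal-looking swimmers have roughly a third to a half of the usual volume, probably because larvae break into swimming pieces. Equal counts in your two groups could therefore conceal unequal survival.

At 24 hours after warming, count normally shaped, directional swimmers only. Photograph both groups with a stage micrometer in shallow wells with a flat meniscus, and photograph untreated siblings at the matching age, not counting time in storage. Fit ellipses and calculate V = (4/3)πb²c, where b and c are half the major and minor axes. Compare histograms and medians.

Is this sure to settle whether shipping costs you larvae? You can rely on it to reveal a size shift, but it cannot distinguish splitting from shrinkage or supply corrected survival. If you need to check for double counting, include singly vitrified larvae in both groups and recover each in its own well. More than one swimmer in a well shows splitting.

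Compare shipped and stored meshes on swimmers recovered per larva loaded, with relative volume alongside.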